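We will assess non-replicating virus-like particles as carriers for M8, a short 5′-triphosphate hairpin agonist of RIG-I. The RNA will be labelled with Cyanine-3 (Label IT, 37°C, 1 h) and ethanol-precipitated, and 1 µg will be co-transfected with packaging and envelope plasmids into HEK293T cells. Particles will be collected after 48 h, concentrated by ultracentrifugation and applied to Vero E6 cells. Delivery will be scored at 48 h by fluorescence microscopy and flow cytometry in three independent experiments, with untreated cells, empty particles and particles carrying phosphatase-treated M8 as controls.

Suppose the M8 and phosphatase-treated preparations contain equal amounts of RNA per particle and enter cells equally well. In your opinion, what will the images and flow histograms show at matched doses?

The signal depends on where Cy3 ends up. Label IT attaches dye covalently to bases, so phosphatase removes the terminal phosphates without removing the label, and ethanol precipitation clears most free dye. Comparably labelled preparations should be equally bright.

The dye could hinder RIG-I binding, but fluorescence requires neither binding nor interferon induction. Even complete loss of agonist activity would leave this readout intact. Conversely, active M8 could alter the signal by killing cells or slowing division, but this would need to be substantial, and Vero E6 cells lack type I interferon genes, removing a major amplifier of such effects.

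Transfection reagent may carry some labelled RNA into the ultracentrifuge pellet, and Cy3 can persist in endosomes after RNA degradation. Both limit claims about intact, particle-delivered cytosolic RNA, but neither should appreciably favour one preparation.

At matched doses, M8 and phosphatase-treated M8 should therefore give similar images, probably with punctate cytoplasmic and perinuclear fluorescence. Their histograms should largely overlap, shifted to the right of untreated and empty-particle controls, with similar positive fractions and median intensities. Both negative controls should remain near autofluorescence. This will demonstrate comparable uptake of labelled material, while any triphosphate-dependent activity requires a separate signalling assay.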